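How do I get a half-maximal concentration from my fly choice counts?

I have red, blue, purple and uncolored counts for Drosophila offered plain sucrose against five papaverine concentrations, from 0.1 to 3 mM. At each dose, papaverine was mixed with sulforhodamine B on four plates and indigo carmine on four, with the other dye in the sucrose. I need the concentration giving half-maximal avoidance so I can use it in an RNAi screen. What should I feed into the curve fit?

Normally you would average all eight plates per dose and fit a sigmoid, but here half your plates probably overstate avoidance. Indigo carmine loses visibility over time in papaverine food. Flies eating both foods can pass for sucrose-only feeders, while those eating just papaverine can drop out as unfed. Pooling carries about half that error into your curve, and potentially into your screening dose.

Keep only the four plates per dose where papaverine was red. Require at least 50% colored flies, calculate (red − blue)/(red + blue + purple) for each plate, and fit those values against log concentration. Read off the dose halfway between the baseline and the negative plateau. If the plateau is poorly defined, collect more data.

Don't try rescuing the other plates by relabeling blank flies, because mixed feeders may also be hiding among the red ones. The fading is a qualitative observation with unknown dose dependence, so there is no correction factor.

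For repeats and the screen, always use sulforhodamine B (0.5 mg/mL) with papaverine and indigo carmine (0.25 mg/mL) with plain sucrose. Measure dye preference on separate sucrose-only plates offering both colors.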